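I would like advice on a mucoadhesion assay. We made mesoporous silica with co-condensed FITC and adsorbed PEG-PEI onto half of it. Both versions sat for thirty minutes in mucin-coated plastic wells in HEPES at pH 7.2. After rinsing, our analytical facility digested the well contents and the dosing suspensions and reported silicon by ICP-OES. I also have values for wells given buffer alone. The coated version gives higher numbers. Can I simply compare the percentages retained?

Yes, the ordinary calculation applies. These materials cause trouble when their amount is inferred from fluorescein emission, because adsorbed PEG-PEI can strongly dim the dye in neutral buffer. Your numbers come from elemental silicon. The plasma destroys both dye and polymer, so the particles' earlier brightness has no bearing on the result, and no brightness correction is needed.

1. Convert each reported concentration to a mass of silicon, using the digest volume and any dilution factor.
2. Subtract the mean mass in the buffer-only wells, which accounts for background from mucin, plastic and reagents.
3. Calculate percentage retained as 100 × (silicon in the well − blank)/(silicon applied). Use the measured dose of each suspension, since the two may differ slightly in concentration.
4. Compare the percentages across independent preparations, and report the difference with its uncertainty.

The facility's usual silicon calibration serves for both formulations. If the coated particles still come out higher after you divide by dose, you can conclude that more of their silica stayed in the mucin-coated wells under your rinsing conditions.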